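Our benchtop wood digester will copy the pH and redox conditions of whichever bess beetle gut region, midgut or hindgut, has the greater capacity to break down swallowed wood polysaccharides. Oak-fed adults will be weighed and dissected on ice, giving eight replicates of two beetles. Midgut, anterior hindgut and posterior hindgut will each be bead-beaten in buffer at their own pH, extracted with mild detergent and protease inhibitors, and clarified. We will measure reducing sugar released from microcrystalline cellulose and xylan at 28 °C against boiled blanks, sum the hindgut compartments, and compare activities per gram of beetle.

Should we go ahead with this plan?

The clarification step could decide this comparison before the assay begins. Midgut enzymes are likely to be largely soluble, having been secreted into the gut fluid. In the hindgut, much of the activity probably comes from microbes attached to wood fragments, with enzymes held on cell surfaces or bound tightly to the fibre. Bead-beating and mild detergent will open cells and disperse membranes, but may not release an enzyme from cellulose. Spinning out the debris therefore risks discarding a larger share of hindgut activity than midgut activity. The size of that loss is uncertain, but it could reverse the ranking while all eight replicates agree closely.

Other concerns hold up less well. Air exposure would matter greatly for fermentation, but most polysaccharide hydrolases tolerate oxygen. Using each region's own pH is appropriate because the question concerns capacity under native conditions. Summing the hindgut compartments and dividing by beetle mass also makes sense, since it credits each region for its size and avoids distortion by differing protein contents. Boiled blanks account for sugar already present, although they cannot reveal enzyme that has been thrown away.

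Besides losing enzyme that matters, could the extract include enzyme that never meets the wood? Bead-beating a segment releases everything in its wall along with its contents. In the midgut, swallowed particles normally travel inside the peritrophic membrane, apart from the epithelium, so enzymes held in or on those cells probably cannot attack them. In a homogenate they would count anyway. Hindgut microbes, by contrast, can sit directly on the fibre. The midgut therefore risks being flattered, perhaps enough to change the winner, and dividing by body mass would not correct that. Only measuring the split will show its size.

I would change the dissection before going ahead. Slit each segment in its cold buffer, open the peritrophic membrane, and rinse out the fluid and particles without scraping. Disrupt contents and wall separately. Assay the luminal pellet alongside its supernatant, with an unboiled, substrate-free control for sugar from swallowed wood. Choose the region on total luminal activity per gram of beetle, and report the walls separately.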